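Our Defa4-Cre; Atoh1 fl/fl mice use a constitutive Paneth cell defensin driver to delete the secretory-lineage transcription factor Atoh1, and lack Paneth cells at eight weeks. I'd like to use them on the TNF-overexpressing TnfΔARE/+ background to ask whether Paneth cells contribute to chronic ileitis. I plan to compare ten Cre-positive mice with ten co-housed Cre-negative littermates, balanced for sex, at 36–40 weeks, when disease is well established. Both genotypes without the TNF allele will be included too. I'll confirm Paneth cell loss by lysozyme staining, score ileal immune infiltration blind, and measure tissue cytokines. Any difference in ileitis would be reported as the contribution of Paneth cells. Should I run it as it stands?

Your comparison measures the effect of losing Atoh1 wherever Cre has acted over nine months, including in all descendants of those cells. Co-housed littermates, sex balance and blind scoring deal with cage, sex and observer effects, and the groups without the TNF allele will reveal inflammation caused by the deletion alone. What remains is whether the deletion still means only Paneth cell loss at 36–40 weeks.

Atoh1 is also required to make goblet and enteroendocrine cells. Your driver is constitutive and recombination is permanent, so even occasional activity in a stem cell could found a lasting crypt unable to make these lineages. Moreover, removing Atoh1 undermines secretory commitment, and inflammation can push Paneth-lineage cells back into a stem state. Such crypts could therefore accumulate with age, especially on the TnfΔARE background. The eight-week phenotype cannot exclude this.

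That would matter because goblet cell loss weakens the mucus barrier and could itself worsen ileitis, or mask a benefit of removing Paneth cells. Infiltration scores and cytokines would not distinguish these causes. Nor would healthy Cre-positive mice without the TNF allele, since a barrier defect might arise or matter only during inflammation.

Would lysozyme staining catch the problem? A crypt lacking all secretory cells is just as negative as one lacking only Paneth cells. The stain also detects stored granule protein, which severe ileitis can deplete in surviving Paneth cells, so even your Cre-negative diseased mice may look deficient. You could get the expected staining and a clear difference in ileitis, yet attribute it to the wrong cells.

I would therefore not run it as it stands. Keep the four groups, but count goblet and enteroendocrine cells along the ileum in all of them at the endpoint, starting sooner with any aged Cre-positive tissue you can get. Also confirm the Paneth cell difference independently of lysozyme, for example by defensin in situ hybridization. Report a Paneth cell contribution only if that difference holds and the other lineages are preserved, and otherwise describe the result as an effect of Atoh1 deletion.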